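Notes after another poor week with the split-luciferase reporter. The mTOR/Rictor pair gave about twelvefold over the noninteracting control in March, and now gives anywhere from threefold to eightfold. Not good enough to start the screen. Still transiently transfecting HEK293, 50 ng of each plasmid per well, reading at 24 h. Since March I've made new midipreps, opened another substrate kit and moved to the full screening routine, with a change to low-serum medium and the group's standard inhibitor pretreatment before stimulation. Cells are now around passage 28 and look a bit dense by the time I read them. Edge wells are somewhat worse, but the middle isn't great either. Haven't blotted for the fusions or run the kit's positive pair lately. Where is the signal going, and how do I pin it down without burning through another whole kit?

My best bet is the screening routine, since I'm no longer running the March assay. First I'll compare raw counts: a rising control suggests overexpression or background, both falling suggests cells or substrate, and only mTOR/Rictor falling suggests the treatment or those preps.

Suspects, in order:

1. Pretreatment and medium change. I need to check what the inhibitor is. Prolonged rapamycin or a rapalog blocks mTORC2 assembly, so newly made fusions would be vulnerable. Even two hours can lower Rictor in an mTOR co-IP while sparing phospho-AKT. That may not hold for a live-cell reporter, but I'd test dropping the drug before relying on a shorter treatment. Low serum can reduce expression, and HEK293 wash off easily, so I'll use poly-D-lysine and gentle exchanges.
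2. Dense, older cells. These could explain the scatter. I'll thaw an early vial now and seed for about 80% confluence at reading.
3. New midipreps. Both inserts are large and can rearrange. I'll recheck concentrations, get whole-plasmid sequencing and remake anything suspect.
4. Substrate. This is least likely, but I'll dilute it fresh and keep the temperature and time to reading constant.

One 36-well experiment should separate most of these. I'll run the pair and negative control in triplicate under March conditions, with low serum only, with inhibitor only and with the full routine (24 wells). Six more get the March DNA under March conditions, and six get the kit's positive pair with old or new substrate, assuming I have leftovers. I'll use master mixes, matched DMSO and inner wells surrounded by PBS.

If March conditions restore twelvefold, the arm that drops identifies the step to change. If only old DNA or old substrate works, I replace the new stock. If everything is poor, I repeat with the fresh cells. Blotting parallel wells costs no substrate and will distinguish lost expression from lost interaction.

Failing that, I'll titrate each plasmid at 5, 15 and 50 ng, since less often improves the window, then consider a stable line. The screen waits until the final routine gives a Z′ of at least 0.5 on three separate days.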